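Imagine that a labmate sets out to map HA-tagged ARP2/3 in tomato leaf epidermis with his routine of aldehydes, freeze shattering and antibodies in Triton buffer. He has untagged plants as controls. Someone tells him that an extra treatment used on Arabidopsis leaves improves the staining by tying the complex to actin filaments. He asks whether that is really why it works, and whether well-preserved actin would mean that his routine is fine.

That explanation is only a possibility, as how the treatment works has not been settled. What is known from the bench is that tagged ARP2/3 washes out of Arabidopsis pavement cells in detergent unless they are pre-fixed with the crosslinker MBS, even though the complex withstands 1% Triton in microsomes. The same could happen in tomato. Good actin staining would show that antibodies got in, but would not show that ARP2/3 stayed.

He should process tagged and untagged leaves both with and without MBS. The treated leaves get 400 µM freshly diluted MBS for 20 minutes, followed by an hour in 200 µM MBS with 2% fresh formaldehyde and 0.5% glutaraldehyde. Both baths use PIPES-EGTA-magnesium buffer at pH 6.9 with 0.05% Triton, at room temperature. All samples are then washed, shattered, permeabilized in 0.1% Triton and stained for HA and actin.

He should compare cracked cells without changing the microscope settings. If specific labeling is equally good, he can keep his routine. If it is stronger with MBS, or he cannot run the comparison, he should include MBS.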